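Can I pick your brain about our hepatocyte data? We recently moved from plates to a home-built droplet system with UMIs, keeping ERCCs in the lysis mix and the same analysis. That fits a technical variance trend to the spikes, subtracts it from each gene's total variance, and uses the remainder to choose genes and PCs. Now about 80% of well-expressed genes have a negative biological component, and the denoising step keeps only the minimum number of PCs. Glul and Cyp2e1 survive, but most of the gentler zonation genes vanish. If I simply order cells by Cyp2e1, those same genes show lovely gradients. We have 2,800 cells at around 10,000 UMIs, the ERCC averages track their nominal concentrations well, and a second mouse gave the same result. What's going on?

Your spikes are almost certainly overestimating technical noise, so you're subtracting real zonation. In droplets, ERCCs can be much noisier than endogenous genes, whose technical noise is nearly Poisson once each cell's total UMIs are accounted for. Wells get a fixed ERCC dose, but in droplets it varies with droplet volume and flow ratio, while a cell's RNA arrives whole. Accurate averages say nothing about that variance.

Scaling spikes by cell-derived size factors can also inflate the trend. To distinguish these, compare raw ERCC totals across cells. Spread far beyond Poisson suggests uneven dosing or capture, whereas excess appearing only after normalisation implicates scaling. Spike-specific size factors can help with both, but may leave some excess.

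I'd remove the ERCCs, recompute size factors, switch to scran's modelGeneVarByPoisson, take the top 2,000 genes and rerun denoisePCA. Poisson may not hold on every rig, so confirm that weakly expressed genes sit near that baseline, with the spikes above it. If that retains too much noise, use modelGeneVar without spikes and 10 to 20 PCs, though its fitted trend absorbs some biology. Check that the gentler genes return and Cyp2f2 runs opposite to Cyp2e1.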